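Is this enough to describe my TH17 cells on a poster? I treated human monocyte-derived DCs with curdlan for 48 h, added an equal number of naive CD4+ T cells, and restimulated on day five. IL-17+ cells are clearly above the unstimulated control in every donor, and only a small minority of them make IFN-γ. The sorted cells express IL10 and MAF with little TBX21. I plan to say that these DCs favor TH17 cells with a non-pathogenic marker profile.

Yes, that reading is sound. This assay can mislead when T cells join DCs only a few hours after dectin-1 stimulation, because TGF-β has not yet been activated and IFN-γ co-production is inflated. Your DCs had 48 h beforehand, so that concern does not apply, and you can go ahead with the poster.

Show total IL-17+ frequency and the share of those cells that also make IFN-γ for each donor. A suitable caption is: "DCs primed with curdlan for 48 h induced mainly IFN-γ-negative TH17 cells with a non-pathogenic marker profile."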